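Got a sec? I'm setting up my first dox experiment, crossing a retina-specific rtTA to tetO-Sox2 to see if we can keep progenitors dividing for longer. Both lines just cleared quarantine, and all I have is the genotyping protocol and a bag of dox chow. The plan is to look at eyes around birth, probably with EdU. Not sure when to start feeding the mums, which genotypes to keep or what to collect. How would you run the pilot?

I'd use the pilot to confirm induction at birth, and add a later collection. Normal retinal progenitors are still dividing at P0 and finish around P5 to P7 centrally and P10 peripherally, so prolonged division will be clearest at P10 to P12.

Assuming both lines are hemizygous, a quarter of the pups will be double transgenic. Set up timed matings, counting the plug morning as E0.5, and aim for four litters on dox and two without, giving roughly four induced doubles per age. Keep every genotype. Dox-fed rtTA-only littermates are your main control, while tetO-only pups and untreated doubles reveal leak. Check both backgrounds for rd1, especially if either came from FVB.

Start chow around E11.5, after the optic cup has formed, provided your driver is active in progenitors by then. Confirm that first, because a photoreceptor driver won't answer this question. The usual chow is 625 mg/kg, so check your bag. Make it the only food, store it cold and dark, and replace it weekly. Continue through nursing, but recheck induction in older pups because delivery through milk is less reliable.

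At each age, inject EdU at 50 mg/kg, subcutaneously in newborns, and collect two hours later, with both dox and EdU covered by your animal protocol. Take tail for genotyping and note eye size. Fix one eye, cornea punctured, in 4% paraformaldehyde for about an hour, sink it in 30% sucrose and cut 12 to 14 µm cryosections. Freeze the other retina for transgene-specific qPCR, since Sox2 antibody also detects the endogenous protein.

Fix and keep the brains too. Some retinal drivers are briefly active in forebrain, and Sox2 might preserve progenitors there that would normally switch the driver off. That's only a possibility, but if doubles look abnormal or die, check several levels by transgene-specific in situ hybridisation.

Stain the eye sections for EdU, Sox2, Ki67 and cleaved caspase-3, and count central and peripheral retina separately, blind, in sections through the optic nerve. If induction is weak, check rtTA expression and try 2 mg/ml dox in sweetened water, protected from light. If induction is strong but EdU falls, try a lower dose, because high Sox2 can itself push progenitors out of cycle.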